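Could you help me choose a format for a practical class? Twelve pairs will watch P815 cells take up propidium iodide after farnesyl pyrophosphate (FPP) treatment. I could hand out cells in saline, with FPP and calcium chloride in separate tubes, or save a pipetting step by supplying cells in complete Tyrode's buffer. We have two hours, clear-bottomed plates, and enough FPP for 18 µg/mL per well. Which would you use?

Saving that step also decides which ingredients meet first. When two necessary components can form a solid together, having one waiting in the well may remove some of the other before it reaches its target.

Your students need both FPP and calcium to see death, but FPP can precipitate in calcium buffers such as Tyrode's. That probably helps explain why it takes about 30–60 µg/mL there. At your dose, the class could spend the afternoon watching healthy cells and decide that the lipid is harmless.

Use the separate tubes, and print the order on the handout: FPP first, calcium ten minutes later. Done this way, P815 cells respond from about 9–12 µg/mL. Wash them twice in calcium-free PBS and supply 100,000 per well in 80 µL of saline with dye. Rehearse both orders in saline beforehand, as the benefit may partly reflect other buffer differences. On the day, have students add 20 µL of 90 µg/mL FPP, time the wait, mix in 2 µL of 100 mM CaCl₂, and watch for an hour.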